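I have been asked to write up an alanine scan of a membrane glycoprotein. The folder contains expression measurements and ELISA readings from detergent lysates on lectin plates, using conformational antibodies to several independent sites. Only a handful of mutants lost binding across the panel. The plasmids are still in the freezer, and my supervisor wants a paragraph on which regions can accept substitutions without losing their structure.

First I must retest the mutants on fixed, permeabilized cells by flow cytometry, including those that passed. Rechecking only failures cannot uncover missed defects. Detergent and lectin may change what antibodies see, making a sensitive region appear robust. I will keep both assays unsaturated and apply one rule to adequately expressed mutants: possible misfolding means every conformational antibody gives under 50% of wild type after mock subtraction. How often formats diverge is poorly established, so I will compare them region by region before my paragraph calls anything tolerant.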